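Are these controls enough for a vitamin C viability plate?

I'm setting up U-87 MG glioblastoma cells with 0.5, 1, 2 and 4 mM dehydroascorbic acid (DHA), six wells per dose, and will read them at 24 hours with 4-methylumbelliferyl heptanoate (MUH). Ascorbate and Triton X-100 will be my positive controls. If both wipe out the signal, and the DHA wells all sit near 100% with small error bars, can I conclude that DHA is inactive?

No, that outcome would leave the question open. In human glioblastoma cells, MUH stays nearly level after a day in 4 mM DHA even when sulforhodamine B (SRB) staining of those wells is down by as much as about half. Your controls would prove that you can see a near-total kill, and your error bars that the reading is repeatable. Neither proves you can see a partial loss.

Keep the plate and stain it:

1. After a PBS wash, give the cells 100 µg/mL MUH in serum-free, phenol red-free medium for an hour at 37 °C, then read at 460 nm.
2. Go straight into two cold PBS washes and 30 minutes in 10% trichloroacetic acid at 4 °C.
3. Finish with ordinary SRB staining.
4. For each assay, calculate 100 × treated signal / untreated signal, and look hardest at 4 mM.

SRB can't distinguish death from slower growth or detachment, so describe any decline as less attached protein. Show both curves, and if SRB drops by more than your replicates scatter while MUH holds level, conclude that DHA has an effect.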